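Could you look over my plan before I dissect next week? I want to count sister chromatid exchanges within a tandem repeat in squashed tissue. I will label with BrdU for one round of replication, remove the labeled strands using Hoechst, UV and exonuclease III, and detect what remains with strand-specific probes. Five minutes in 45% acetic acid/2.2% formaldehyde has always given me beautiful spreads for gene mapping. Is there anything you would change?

Switch to 13% acetic acid/4% formaldehyde, keeping the time at 4–5 minutes. Your mapping fixative can damage DNA enough in that interval to give signal unrelated to BrdU, most likely because the enzyme enters at acid-made breaks in either strand. Even beautiful spreads could then show spurious exchanges or hide real ones. The replacement is a working recipe from fly testes, so check it by processing your own tissue without BrdU alongside. Score only once that sample is essentially dark, trying weaker acid if necessary while preserving readable spreads.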